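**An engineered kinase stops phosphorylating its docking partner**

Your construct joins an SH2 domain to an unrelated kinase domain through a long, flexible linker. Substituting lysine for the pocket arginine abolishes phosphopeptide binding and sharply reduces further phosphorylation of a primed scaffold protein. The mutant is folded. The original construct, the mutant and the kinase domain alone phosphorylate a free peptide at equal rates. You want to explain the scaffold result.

Attribute the drop to lost docking. Pocket mutations can mislead when an SH2 domain also activates its kinase through direct contact, because that surface may be disturbed in a folded protein. Such cases call for comparing ligand-free HSQC spectra. Here, the kinase works equally well on free peptide with a normal, mutated or absent SH2 domain, so there is no activating contact to lose. Your folding and binding controls suffice, and NMR is unnecessary. Report that SH2 binding promotes phosphorylation of the scaffold.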